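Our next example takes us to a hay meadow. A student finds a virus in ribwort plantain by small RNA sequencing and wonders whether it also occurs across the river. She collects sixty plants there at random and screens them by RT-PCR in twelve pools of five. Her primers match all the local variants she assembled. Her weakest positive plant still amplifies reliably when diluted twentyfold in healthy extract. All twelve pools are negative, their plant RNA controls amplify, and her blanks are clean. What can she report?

Think about when a negative pool deserves suspicion. If the evidence is a lack of viral small RNAs, the signal depends on how actively the plants silence the virus. Infected plants can yield hardly any such reads, and a strong library from elsewhere gives you no assurance about sensitivity.

Now look at what she did with these sixty plants. She screened them by RT-PCR. That assay detects the viral RNA itself, and it does not need the host to chop it up first. Sequencing only told her what to look for. Dilution is the ordinary concern here, and her check covers it, since a weak positive survives twentyfold dilution and her pools dilute only fivefold.

So we read the result in the usual way. She scores zero positives among sixty plants and has no need to split the pools. The one-sided 95 percent upper limit is one minus 0.05 raised to the power of one sixtieth, or about five percent. She reports that the virus was not detected, and that its prevalence across the river is probably below that figure.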